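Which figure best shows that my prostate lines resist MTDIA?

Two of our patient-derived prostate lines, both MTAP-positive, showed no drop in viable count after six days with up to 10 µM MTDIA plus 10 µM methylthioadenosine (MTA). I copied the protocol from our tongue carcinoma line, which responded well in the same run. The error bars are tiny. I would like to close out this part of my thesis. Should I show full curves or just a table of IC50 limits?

**Best answer:** Hold off on either figure, because these lines are still unresolved. With MTAP inhibitors, a slow line's IC50 can fall a thousandfold or more between the first few days and day 12, ending in the nanomolar range. Your tongue line confirms that the drug is active, and your error bars show precision. Neither shows that six days is enough for prostate cells.

The essential change is to **treat for at least 12 days**.

Set up a broad dilution series beginning near 1 nM, and run it with 0, 10 and 20 µM MTA, each with its own no-drug control. Added MTA is needed because what the cells make diffuses away. Keep the 20 µM arm even if you are short of flasks, since some lines look far less sensitive at 10 µM.

Feed with fresh medium, MTDIA and MTA every 48 hours. Every fourth day, count viable cells in a small sample and move the remainder to larger flasks so that the controls can keep dividing.

For days 4, 8 and 12, adjust each total for cells removed earlier. For example, if you kept 90% at each of two splits, divide by 0.81. Then divide the adjusted treated count by the adjusted control count for that MTA level. The dose where this equals 0.5 is your absolute IC50.

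Continue past day 12 if the value is still dropping, since that duration rests on just a few prostate lines. Repeat anything inconsistent, as readings midway through can jump around. A day-4 MTAP blot might show the protein rising, which is a possible reason for the delay, but the link is unproven and the blot cannot replace the counts.

For your thesis, plot IC50 against treatment day for each MTA concentration. Call a line resistant only if its dose curves remain flat to the end.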